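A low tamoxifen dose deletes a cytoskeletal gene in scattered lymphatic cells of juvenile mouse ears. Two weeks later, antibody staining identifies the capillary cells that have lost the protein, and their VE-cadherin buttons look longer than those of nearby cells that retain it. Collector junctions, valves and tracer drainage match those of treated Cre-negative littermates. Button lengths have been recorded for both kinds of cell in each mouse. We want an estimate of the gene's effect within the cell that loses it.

Begin with what contributes to a measured length. In a simple additive description, an intact cell has mean button length

U = B + D,

where B is that animal's baseline and D is any disturbance from the collector downstream. A deleted cell adds a local effect, G:

K = B + D + G.

D matters when collectors are severely disrupted, because even unrecombined capillaries can then develop disorganized buttons within two weeks. U would no longer represent normal, and K − U would describe gene loss in an already disturbed vessel.

Here the collectors have normal junctions, valves and drainage. We can therefore set D to zero, leaving U = B and G = K − U. The ordinary comparison with neighboring cells is appropriate.

For each mouse, subtract the mean length in intact cells from the mean in deleted cells, omitting borders shared between the two kinds. Average these differences across the n mice. The standard error is their standard deviation divided by √n. A reliably positive difference supports a cell-autonomous role in limiting button length.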